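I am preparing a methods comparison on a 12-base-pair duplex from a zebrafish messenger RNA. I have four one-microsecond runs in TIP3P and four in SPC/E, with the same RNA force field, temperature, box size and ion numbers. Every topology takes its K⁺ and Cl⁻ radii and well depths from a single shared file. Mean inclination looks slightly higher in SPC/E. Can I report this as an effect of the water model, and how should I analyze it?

The shared ion file is the detail that matters. These comparisons become ambiguous when each water brings its own matched ions, because the K⁺ usually paired with SPC/E binds the major groove and phosphates more and can raise inclination itself. One then has to exchange ion sets between the waters. Your ions are identical throughout, so an exchange would only repeat your runs. You can compare the two groups directly.

1. Discard the equilibration period by the same criterion in every run, and check that the central base pairs stay intact.
2. Average inclination over the central eight pairs. The two pairs at each end are affected by fraying, which also makes end-to-end distance a poor measure of shape.
3. Reduce each run to one mean. Neighboring frames are correlated, so treating them as independent would understate the uncertainty.
4. Subtract the TIP3P group mean from the SPC/E group mean. The standard error is √(s₁²/4 + s₂²/4), where s₁ and s₂ are the standard deviations of the run means in each group. Use it to form a Welch confidence interval.
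5. Compare the early and late halves of the retained data. If they drift by an amount similar to the gap, extend the runs.
6. If the interval excludes zero, report a water-model effect for this duplex, RNA force field and ion set. Otherwise, report the interval and say that the difference is unresolved.

You can then describe groove hydration and ion contacts. Any change in K⁺ binding here is itself a consequence of changing the water, so it leaves your attribution intact. A correlation with water bridges would suggest a mechanism without proving it. Name the ion set in your methods, and remember that a difference between models does not tell you which is more realistic.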